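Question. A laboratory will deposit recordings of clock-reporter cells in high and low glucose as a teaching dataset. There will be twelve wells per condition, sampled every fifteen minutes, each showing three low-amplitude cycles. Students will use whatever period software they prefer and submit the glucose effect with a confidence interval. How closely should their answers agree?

Model answer. Each interval is calculated within one method, whereas the class will differ between methods. Uncertainty from an analytical choice stays invisible until that choice changes. Thus the network layer best matching a brain region can be reproducible across people and still depend on the similarity measure.

Here, programs may time different parts of the wave, which probably shift unequally as weak cycles change shape. Answers may therefore differ by more than their intervals suggest, and correct work could be marked wrong.

Indeed, identical weak traces can give significant period effects of opposite sign. Before naming a direction, each student should analyse a common window in five separate ways: damped cosine fitting, peaks, troughs, rising crossings and falling crossings. They should submit every difference, give the direction and range if the signs match, and declare the glucose effect unresolved if significant differences contradict one another.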